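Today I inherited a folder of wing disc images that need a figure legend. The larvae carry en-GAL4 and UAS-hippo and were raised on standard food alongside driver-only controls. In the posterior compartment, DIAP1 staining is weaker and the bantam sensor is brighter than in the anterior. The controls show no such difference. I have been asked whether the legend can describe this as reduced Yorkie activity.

I would distrust this pair of markers if we had hyperactivated TOR, which lowers both without measurably reducing Yorkie activity. TOR inhibition would also call for transcriptional reporters and perhaps occupancy, since it increases nuclear Yorkie while reducing output.

Here, though, the transgene is Hippo itself. Hippo activates Warts, which inhibits Yorkie, and DIAP1 and bantam remain useful readouts for such direct manipulations. The brighter sensor means less bantam activity. I will write, "Hippo overexpression reduces Yorkie activity, as shown by decreased DIAP1 staining and increased bantam sensor signal."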